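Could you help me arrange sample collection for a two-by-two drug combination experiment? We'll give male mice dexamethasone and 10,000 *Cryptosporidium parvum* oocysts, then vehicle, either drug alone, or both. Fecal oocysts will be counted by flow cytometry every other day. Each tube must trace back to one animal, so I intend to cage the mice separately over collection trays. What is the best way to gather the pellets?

Gather them by placing each mouse in a clean 1-L plastic beaker for about 10 minutes, and house the animals in fours throughout. Living alone makes these mice shed less often and far fewer oocysts, which could leave too little signal to distinguish the combination from either drug.

Mark the mice so that every tube is traceable, and average each animal's counts across days. Since cagemates aren't independent, include a random cage effect in the factorial analysis. Drop the trays, and randomize several whole cages to each of your four arms.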